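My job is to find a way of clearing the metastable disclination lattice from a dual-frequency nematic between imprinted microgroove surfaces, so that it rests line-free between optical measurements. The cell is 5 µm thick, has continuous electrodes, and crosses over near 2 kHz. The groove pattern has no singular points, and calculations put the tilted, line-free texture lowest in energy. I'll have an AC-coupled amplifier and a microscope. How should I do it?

Most people would worry about a DC offset building up ionic charge, but the AC coupling takes care of that.

What concerns me is that the unwanted state sits behind an energy barrier. A force that realigns most of a material can hide such a state without destroying it, probably leaving traces from which it rebuilds.

My first impulse would be to stand the director up at low frequency. In patterned dual-frequency cells that is an unreliable eraser, since the grid can partly reappear at zero field. Grooves may behave differently, so here it is only a suspicion. If it holds, my supposedly clean measurements would include scattering from leftover lattice.

I'll therefore borrow what works in those cells, which is to sweep down through the crossover, where strong director fluctuations break up the lines, before holding below it. After confirming the crossover at my working temperature, I'll start with 8 Vrms, going from 5 kHz to 1 kHz over tens of seconds. I'll stay at 1 kHz until the cell is mostly upright and no lines show, then switch off. To test the suspicion, I'll alternate this with plain 1 kHz drive, restoring the lattice each time and examining the relaxed cell with and without polarizers. If the remedy carries over, the swept cycles should leave no periodic patches.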